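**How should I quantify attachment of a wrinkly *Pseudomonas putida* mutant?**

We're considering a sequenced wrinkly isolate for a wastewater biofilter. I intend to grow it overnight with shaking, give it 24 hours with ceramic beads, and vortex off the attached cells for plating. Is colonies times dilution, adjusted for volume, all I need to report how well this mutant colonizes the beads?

Plate the inoculum as well as the bead harvest, and count wrinkly and smooth colonies separately on each. A single total assumes that everything recovered is your mutant.

In *P. fluorescens*, a sequenced wrinkly *wspF* culture can produce about a third smooth colonies in a shaken bead assay. The support is bench observation of just one clone, without a purity count at the start. Whether *P. putida* does likewise is unsettled, so regard your culture's purity as unknown until you have plated it. Growth on a surface is no guarantee, since smooth types dominate mixed *P. fluorescens* populations even under daily bead transfer.

Set up three overnights. Disperse and plate a sample of each when you inoculate, using an agar on which your isolate looks clearly different from its parent. After 24 hours, vortex one bead per culture in buffered saline for 2 minutes and plate that too.

Apply your dilution calculation to each colony type, and report wrinkly and total colony-forming units per mL of inoculum and per bead.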